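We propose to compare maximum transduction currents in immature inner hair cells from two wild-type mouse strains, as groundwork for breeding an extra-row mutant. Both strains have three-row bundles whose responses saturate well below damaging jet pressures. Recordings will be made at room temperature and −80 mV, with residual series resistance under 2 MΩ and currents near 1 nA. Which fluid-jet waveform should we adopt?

Voltage error is the obvious concern, but these values put it at about 2 mV at most, which is tolerable.

A subtler issue arises whenever a maximum is sought by increasing force: the specimen may fail before all of it responds, giving a false ceiling. Extra-row bundles can split this way, probably with some rows still understimulated, which is why they are probed with an excitatory offset between two moderate bursts. For that bias to arise, damage has to precede saturation. Here only wild-type bundles will be recorded, and they saturate with room to spare.

I recommend a plain sinusoid, for example at 50 Hz. Raise it until the current peaks flatten, and compare peak-to-peak amplitudes between strains.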